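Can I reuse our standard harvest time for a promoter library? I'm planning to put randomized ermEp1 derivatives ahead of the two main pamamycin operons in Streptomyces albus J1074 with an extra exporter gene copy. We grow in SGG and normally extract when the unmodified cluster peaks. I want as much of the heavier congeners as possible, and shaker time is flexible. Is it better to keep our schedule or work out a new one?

Work out the schedule afresh, using one time course of the parent and your best clones. Although these promoters are called constitutive, production can begin roughly half a day later and continue for days after the parent has peaked. Your standard harvest could therefore make a winner look mediocre. That pattern rests on a few selected, coarsely sampled clones, so let your own curves show whether anything moves, and in which direction.

1. Randomize both promoters together and select by product. Screening around a hundred clones at 90 h is workable in your host. Most may be blank, while the best can approach twice the parent's total.

2. Score the heavy congeners directly. Two strong promoters can enrich them while reducing total pamamycin, so the total could point you to the wrong clone.

3. Carry the native cluster and each single replacement as controls. The full change in congener mix can depend on having both replacements.

4. Take two or three hits and the parent into triplicate cultures with matched inocula. Measure biomass and every congener each 12 h from inoculation to 96 h, with an additional sample near 18 h.

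5. Give onset as a range. If a culture were negative at 18 h and positive at 24 h, you would report 18 to 24 h.

6. Should you need to explain a lag, measure RNA from both operons around onset. The cause is unknown. Late promoter activity is one candidate, but so are altered translation, precursor supply and a screen that favors late starters.

Then set the harvest from the curves. Retain your standard time only if they match. If they shift or the clones trade places, the first thing to try is harvesting each at its own best time, extending any culture whose heavy congeners are still climbing at 96 h.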